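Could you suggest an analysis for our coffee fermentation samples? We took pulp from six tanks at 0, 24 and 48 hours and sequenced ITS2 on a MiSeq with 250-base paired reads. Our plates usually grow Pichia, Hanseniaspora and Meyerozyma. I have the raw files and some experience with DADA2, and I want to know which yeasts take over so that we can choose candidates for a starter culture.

ITS2 reads from certain fungi can lose their quality abruptly partway along, and in Meyerozyma this can happen around forward base 200. Standard DADA2 processing then rejects those pairs or cannot merge them, so your leading yeast could look absent. Raising maxEE leaves the bad ends in the overlap.

Once primers and read-through are gone, run every library through paired-end Trimmomatic with SLIDINGWINDOW:5:20 to clip each read where it deteriorates. Only then filter the surviving pairs, using truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn errors from those reads, denoise, merge and check what fraction of each raw library remains.

Nobody knows how many yeasts behave this way, so process the files without the window step too. Compare genus counts and log2(trimmed share / untrimmed share), noting separately any yeast seen only after trimming. Your plates and a mock made from your isolates provide independent checks.

Finally, watch for long amplicons dropping out. If the clipped mates no longer overlap by 12 bases, soften the trimming or analyze just the forward reads.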